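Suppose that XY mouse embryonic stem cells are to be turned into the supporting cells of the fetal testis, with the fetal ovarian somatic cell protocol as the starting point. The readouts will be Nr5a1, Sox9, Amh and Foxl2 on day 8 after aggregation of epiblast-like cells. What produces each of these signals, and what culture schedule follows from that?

The readouts reflect two successive events. Cells first become gonadal, which Nr5a1 reports. This requires early WNT activation, so CHIR99021 must stay at 14 μM for the first two days.

They then take a sexual fate, with Sox9 and Amh pointing toward male and Foxl2 toward female. If the Y chromosome were sufficient, the schedule would need no change. Yet XY cells in this protocol become female-like, and additional FGF9 has no notable effect. The WNT inhibitor IWR1 does move them toward male. Since WNT is needed first, inhibition must come afterward. The working recipe adds 20 μM IWR1 on day 4, with 20 ng/mL BMP4 and 2 ng/mL FGF9.

Finally, a count of Nr5a1-high, Sox9-high cells includes both Sertoli-like cells and a related Pax8-positive lineage. It can therefore overstate success, and must be paired with Amh and Foxl2 measured in Nr5a1-positive cells. A vehicle control supplies the baseline for all three. Accept the treatment when, on day 8, the count and Amh exceed that baseline and Foxl2 lies below it.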